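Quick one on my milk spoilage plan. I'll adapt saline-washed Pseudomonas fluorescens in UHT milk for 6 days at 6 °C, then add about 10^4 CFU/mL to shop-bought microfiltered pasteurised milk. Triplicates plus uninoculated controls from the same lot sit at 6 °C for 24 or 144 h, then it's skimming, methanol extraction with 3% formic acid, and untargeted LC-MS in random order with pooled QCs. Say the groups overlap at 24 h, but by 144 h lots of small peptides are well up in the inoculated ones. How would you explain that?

The comparison depends on what the inoculated milk has that the controls lack. Resident microbes could grow during storage, but microfiltration and pasteurisation leave very few, and both groups share the same lot, temperature and duration. Their contribution might not cancel exactly, since Pseudomonas could suppress or feed them. To explain the peptides, however, they would have to reach high densities specifically in the inoculated milk, against a cold-adapted competitor with a large head start. That is unlikely. Native plasmin is likewise present in both groups.

The inoculum also brings peptides and protease from the UHT culture. Going from roughly 10^8–10^9 to 10^4 CFU/mL dilutes these at least ten-thousandfold, and overlap at 24 hours argues against meaningful peptide carryover.

The likeliest explanation is casein breakdown by the added P. fluorescens. With a rough doubling time of 6–10 hours at 6 °C, it reaches only about 10^5 CFU/mL by 24 hours, too few to change the profile. By 144 hours it can reach around 10^8 CFU/mL, where secreted proteases, typically the metalloprotease AprX, become abundant and, together with peptidases, release many small peptides. MS/MS matches to β-, κ- and αs-caseins would support this reading.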